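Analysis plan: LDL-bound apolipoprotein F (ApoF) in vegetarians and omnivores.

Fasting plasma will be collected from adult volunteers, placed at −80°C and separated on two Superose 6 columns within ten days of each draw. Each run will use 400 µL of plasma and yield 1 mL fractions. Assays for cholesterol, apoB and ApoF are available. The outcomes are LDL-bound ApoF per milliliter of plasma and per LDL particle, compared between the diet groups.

Storage time determines which fractions count toward these outcomes. Over many months at −80°C, ApoF dissociates from LDL and forms a separate peak near 96 kDa, which must be added to the LDL peak when archived plasma is analyzed. Our samples will be frozen for ten days at most, and the profile holds for at least two months. We will therefore measure the LDL fractions directly and apply no correction.

We will locate LDL by its cholesterol and assay ApoF and apoB across the entire peak. For each protein, we will multiply concentration by fraction volume and total the amounts. ApoF in the 470 kDa HDL-associated complex is a separate pool and will not be counted.

Dividing the ApoF total by the 0.4 mL loaded will give the plasma concentration of LDL-bound ApoF. Dividing moles of ApoF by moles of apoB will give the amount per particle. Each volunteer will contribute one value per outcome, and we will report the differences between diet groups with confidence intervals.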